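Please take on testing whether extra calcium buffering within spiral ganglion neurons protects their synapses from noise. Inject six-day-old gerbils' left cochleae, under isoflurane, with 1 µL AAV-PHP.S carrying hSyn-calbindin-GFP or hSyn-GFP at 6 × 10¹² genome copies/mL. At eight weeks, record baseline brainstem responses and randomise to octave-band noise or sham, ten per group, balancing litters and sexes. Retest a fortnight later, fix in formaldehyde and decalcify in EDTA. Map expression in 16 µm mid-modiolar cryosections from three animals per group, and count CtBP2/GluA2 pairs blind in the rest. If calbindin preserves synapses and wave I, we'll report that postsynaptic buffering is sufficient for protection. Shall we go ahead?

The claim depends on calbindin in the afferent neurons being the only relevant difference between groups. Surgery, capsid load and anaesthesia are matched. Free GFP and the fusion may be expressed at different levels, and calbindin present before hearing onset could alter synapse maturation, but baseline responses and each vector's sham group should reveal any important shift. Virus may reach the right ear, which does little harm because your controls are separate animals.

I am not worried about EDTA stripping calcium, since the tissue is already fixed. Poor ganglion transduction should show in the cryosections, since each contains many neurons. But what keeps calbindin out of the other side of the synapse? You are putting six billion genome copies into a tiny cochlea, within reach of the inner hair cells. The capsid and hSyn favour neurons, but such preferences can break down at a high local dose. Calbindin in hair cells could alter calcium-driven glutamate release and so spare synapses presynaptically. The GFP group would not share that effect, and the result would look just like postsynaptic protection.

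Would the mapping warn us? Inner hair cells form a single row, and a 16 µm mid-modiolar section cuts across it, catching only a cell or two at each crossing, with bright afferent endings around their bases. A few apparently negative cells would be weak evidence that the row is spared.

I would therefore hold the main study and first inject a few pups with the calbindin vector at the planned dose. At eight weeks, prepare whole mounts with a hair cell marker and count GFP-positive inner hair cells along the row in every turn. If they are essentially negative while the neurons are well labelled, go ahead. If many are positive, this design cannot show that postsynaptic buffering is sufficient, and that claim must wait for targeting verified to spare them.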